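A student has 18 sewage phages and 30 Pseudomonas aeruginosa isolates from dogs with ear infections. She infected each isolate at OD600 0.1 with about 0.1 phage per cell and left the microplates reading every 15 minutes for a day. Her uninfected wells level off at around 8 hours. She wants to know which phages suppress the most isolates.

**1. How much of each curve should she score, and why?**

She should use 0 to 24 hours for every pair. The conventional virulence index would stop at 8 hours, when the controls become stationary. Some phages lyse cultures only after that, so a broadly active candidate could look inert.

**2. How does she turn the curves into a ranking?**

She divides each infected culture's 24-hour area by that of the same isolate without phage. A ratio below 0.8 is a hit, provided that replicate controls do not scatter that low. She ranks phages by their number of hits. Speed gets its own column, as the first time the ratio of cumulative areas drops below 0.8.

**3. How can she tell whether the window mattered?**

She rescores at 8 hours and inspects the pairs that switch. A curve that follows its control and then collapses shows late lysis, whereas an early dip and recovery shows regrowth. Evidence for late lysis is limited to a few related jumbo phages, so her own curves must settle whether it occurs here.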